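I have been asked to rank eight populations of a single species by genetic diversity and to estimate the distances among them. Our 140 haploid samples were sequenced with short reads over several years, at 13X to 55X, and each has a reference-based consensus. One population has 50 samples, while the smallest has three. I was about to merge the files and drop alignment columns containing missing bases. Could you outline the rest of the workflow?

Please keep those columns. Calls fail most often at variable sites, and with 140 opportunities for failure you could lose most of your variation, leaving sequence biased toward the reference. The filter can also disguise a second problem, which is that low-depth samples show artificially small distances. Deal with that through the samples you admit.

1. Clean each sample independently. Exclude reads below mapping quality 20. Mask calls below consensus quality 30 or so, heterozygous calls, bases within 5 bp of indels and long tracts shared with relatives.
2. For every pair, calculate distance = differences / sites called in both samples, with invariant sites included.
3. Graph each sample's depth against its distance to the reference and its mean distance to a fixed panel. The panel should be about equally related to all eight populations, so that ancestry cannot pass for a depth effect.
4. Put your minimum depth where the rise levels out. This choice matters most. The evidence behind the approach comes from one species, so read the threshold from your own graphs.
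5. Using only qualifying samples, take mean distances within populations (π) and between them (Dxy), arm by arm.
6. Where fewer than two samples qualify, report relative diversity. Divide that population's π by the π of similar-depth samples from your largest population, using the same regions.
7. Graph distance against depth again. If the residual effect is comparable to the population differences, fit a curve f and multiply distances by f(standard depth)/f(observed depth).
8. Repeat without any admixed tracts or inverted chromosomes.

If you still want a completeness filter, tighten it gradually while tracking polymorphic sites, π and distance to the reference. Declining per-site values mean it is selectively removing variation. Put more trust in relative comparisons than in absolute diversity, which even deep samples may underestimate.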